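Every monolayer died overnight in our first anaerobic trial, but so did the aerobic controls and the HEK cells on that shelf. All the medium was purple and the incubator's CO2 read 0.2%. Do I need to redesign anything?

No, this looks like an incubator CO2 failure. At 0.2% CO2, bicarbonate-buffered medium turns alkaline, which explains the purple color and can kill cells overnight. Since the aerobic controls and HEK cells died too, the trial tells you nothing yet about your anaerobic design.

Before repeating it:

- Check the supply first. An empty cylinder is likeliest, followed by a closed valve, disconnected line or changed setpoint, especially if anyone moved tubing to set up the trial.
- If gas is arriving, check the door seal and inlet filter. If CO2 still won't recover, have the sensor and inlet valve serviced, and borrow another incubator.
- Confirm 5% CO2 with an independent analyzer if you have one, and check the temperature and water pan. Leave a dish of cell-free medium inside overnight, which should stay red at about pH 7.2 to 7.4.

Then rerun the same experiment with fresh cells and medium, keeping the aerobic controls. Make sure your anaerobic mix also contains about 5% CO2 if it contacts bicarbonate-buffered medium. I would only revisit the design if the anaerobic monolayers die while the controls stay healthy.

Tell anyone else using that incubator, and turn on its low-CO2 alarm. A spare flask of HEK cells makes a cheap overnight test before you commit more monolayers.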